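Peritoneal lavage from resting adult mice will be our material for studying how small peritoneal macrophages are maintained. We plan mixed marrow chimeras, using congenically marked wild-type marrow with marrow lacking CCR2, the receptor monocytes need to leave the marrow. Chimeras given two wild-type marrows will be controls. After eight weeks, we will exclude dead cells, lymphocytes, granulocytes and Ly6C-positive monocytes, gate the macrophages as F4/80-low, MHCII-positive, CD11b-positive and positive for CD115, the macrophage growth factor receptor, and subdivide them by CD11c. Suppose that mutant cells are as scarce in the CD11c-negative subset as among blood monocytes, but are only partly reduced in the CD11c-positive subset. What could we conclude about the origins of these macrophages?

In a mixed chimera, both genotypes share the same cavity, so a population continually supplied by monocytes should inherit their shortage of mutant cells. The CD11c-negative subset does exactly that. The tempting reading of the CD11c-positive subset is that these are also macrophages, but longer-lived or less reliant on monocytes.

Could slow replacement explain it? Cells surviving irradiation would be host-derived, and so would not supply mutant donor cells. Mutant cells that seeded early might linger, but small peritoneal macrophages turn over within weeks, making that a weak explanation by week eight. Unequal engraftment is also unlikely to explain it, because both subsets come from the same graft in each mouse, and the wild-type chimeras control for effects of the congenic markers.

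What about cells changing their markers as they mature? If CD11c-negative cells simply switched on CD11c, they would carry their genotype ratio with them. Mutant cells could only become more common through a survival or growth advantage, or through a second source feeding the gate.

There is a ready second source. Peritoneal type 2 conventional dendritic cells are F4/80-low and positive for MHCII, CD11b and CD11c, and some express CD115, so our exclusions would not remove them. They arise from dedicated precursors that depend much less on CCR2. For illustration, if mutants made up 10% of monocyte-derived cells and 50% of dendritic cells, an equal mixture would read 30%. We would see partial dependence even though neither population had it.

We could conclude with good confidence that the CD11c-negative cells derive from monocytes. The CD11c-positive gate more likely mixes monocyte-derived macrophages with dendritic cells, although these ratios alone cannot prove it, and we risk inventing a second macrophage origin if we treat it as one population. Before assigning its ancestry, we would split that gate with a Zbtb46 reporter or stain for the dendritic lineage and check whether mutant cells in the remaining macrophages fall to the monocyte level.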